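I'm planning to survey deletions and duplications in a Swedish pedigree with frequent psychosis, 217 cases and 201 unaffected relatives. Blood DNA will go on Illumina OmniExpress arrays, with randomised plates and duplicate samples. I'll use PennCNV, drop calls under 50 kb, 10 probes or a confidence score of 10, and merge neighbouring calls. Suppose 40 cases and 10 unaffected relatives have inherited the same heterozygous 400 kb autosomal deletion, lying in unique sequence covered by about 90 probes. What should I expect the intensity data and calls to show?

With 50 carriers among 418 people, this deletion is common in your sample, which matters because log R ratio is measured against reference genotype clusters. If you recluster on your own data, carriers could pull that reference down slightly. However, about 88% of samples still have two copies, so any shift will be small beside the loss of a whole copy across 90 probes.

Expect carriers to show a sustained drop in log R ratio to roughly −0.5, against about zero in the flanks and in non-carriers. Their B allele frequencies will lie near 0 or 1 throughout the interval, with the heterozygous band at 0.5 missing.

PennCNV should call copy number 1 over about 400 kb in essentially every carrier passing sample quality control, comfortably clearing all three filters. Boundaries may differ by a few probes, and merging should repair occasional split calls. Duplicates should agree, and the calls should follow inheritance through the pedigree, appearing in about 18% of cases (40/217) and 5% of unaffected relatives (10/201).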